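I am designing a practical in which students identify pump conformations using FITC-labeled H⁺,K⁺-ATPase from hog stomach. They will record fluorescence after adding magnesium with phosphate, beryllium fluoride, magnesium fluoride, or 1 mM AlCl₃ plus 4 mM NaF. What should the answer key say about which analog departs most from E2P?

Ranking those traces would have students awarding aluminum fluoride a distinct conformation that may not exist. That mixture sharply dims this labeled enzyme, most likely spuriously, and inhibition still looks normal. The other responses are small: true E2P and beryllium fluoride add about 7–8%, while magnesium fluoride subtracts about 8%.

Teach the aluminum state from a structure, and remove that cuvette. Have the class compare the remaining analogs with E2P formed in 5 mM MgCl₂ and 5 mM phosphate, and give magnesium fluoride as the answer.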